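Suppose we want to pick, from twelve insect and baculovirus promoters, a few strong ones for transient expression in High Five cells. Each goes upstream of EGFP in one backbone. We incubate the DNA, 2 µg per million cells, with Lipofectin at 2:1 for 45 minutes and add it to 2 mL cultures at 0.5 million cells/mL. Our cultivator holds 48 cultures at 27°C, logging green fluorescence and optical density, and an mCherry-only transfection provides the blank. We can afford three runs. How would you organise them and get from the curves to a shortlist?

The mCherry transfection is only a blank, so nothing reports how much plasmid each EGFP culture takes up. Could uneven delivery reorder our promoters? With one cell batch, one backbone and a fixed DNA-to-lipid ratio, we would expect differences of roughly tens of percent, whereas insect and baculovirus promoters commonly span tenfold to a hundredfold or more. Delivery might swap close neighbours, but across independent transfections it is very unlikely to make a weak promoter look strong. That is good enough for choosing a few.

We therefore put all twelve promoters in every run, in triplicate, using 36 wells. The remaining twelve hold mCherry blanks, untransfected cells and medium alone, four of each. We prepare all plasmids by the same method, make the complexes separately for each well, randomise positions, and start each run from a fresh passage of exponentially growing cells. Each culture receives 2 µg of DNA and is followed for about four days at a fixed gain that avoids saturation.

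At each time point, we subtract the mCherry blank's green signal and divide by medium-corrected optical density. We average this over a common window around peak expression, then express it relative to one clearly active promoter in the same run. Treating the three runs as our replicates, we rank by geometric mean and shortlist the three or four promoters that stay near the top with normal growth, keeping any near ties.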